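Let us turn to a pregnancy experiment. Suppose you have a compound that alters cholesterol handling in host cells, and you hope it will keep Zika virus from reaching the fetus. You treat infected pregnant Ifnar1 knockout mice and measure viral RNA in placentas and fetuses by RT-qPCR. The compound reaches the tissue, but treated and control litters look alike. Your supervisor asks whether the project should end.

You cannot answer yet. These mothers cannot sense type I interferon, and a compound acting on the host may need that signal, even if its known job concerns cholesterol. So culture macrophages from knockout and wild-type mice, infect them, and give vehicle or a nontoxic dose. For each genotype, take log10 of vehicle titer over treated titer, then test whether those reductions differ. If only wild-type cells respond, your pregnancy result may be a false negative, and the decision waits for testing where interferon works. If both respond, the failure is more believable.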